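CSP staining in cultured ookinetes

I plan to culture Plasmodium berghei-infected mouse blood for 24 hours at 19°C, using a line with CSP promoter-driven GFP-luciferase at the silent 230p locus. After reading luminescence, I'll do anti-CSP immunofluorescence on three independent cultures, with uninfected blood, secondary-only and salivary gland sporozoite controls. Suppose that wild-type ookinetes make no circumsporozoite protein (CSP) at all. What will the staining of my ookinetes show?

The first thing to settle is whether your reporter changes CSP production. The cassette borrows the CSP promoter, but it encodes GFP-luciferase and sits at 230p, leaving the native gene intact. An extra promoter copy could in principle soak up a repressor, but one added copy is very unlikely to switch on a silent gene. Your line should therefore behave like wild type. Even positive luminescence would not imply CSP protein, since the cassette has a different genomic setting and its transcript may be regulated differently.

Any GFP made could still be mistaken for staining if you use a green secondary, because it can survive formaldehyde fixation. It would look cytoplasmic and appear equally in your secondary-only sample, provided that sample comes from the same reporter culture. A red or far-red secondary avoids the ambiguity.

The other plausible source of signal is mouse immunoglobulin carried over from the blood, which an anti-mouse secondary would detect if your primary is a mouse monoclonal. After dilution and washing, I'd expect this mainly on leukocytes and debris. It is unlikely to give a convincing outline on ookinetes, and your secondary-only and uninfected blood controls would expose it.

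On your assumption, the ookinetes will show no specific CSP staining in any of the three cultures, looking much like the secondary-only control at matched exposure. The salivary gland sporozoites should have bright surface staining, and uninfected blood should show only background. That prediction holds whether or not the cultures luminesce.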